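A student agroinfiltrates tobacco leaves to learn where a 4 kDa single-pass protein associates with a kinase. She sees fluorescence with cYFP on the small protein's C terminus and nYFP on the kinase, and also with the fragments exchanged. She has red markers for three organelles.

What would most people try first, and why is it insufficient?

They would map only the pairing with the smaller fragment on the small protein. Either fragment can mask targeting, so two fluorescent pairings may label different organelles.

What should she do instead?

She should compare both pairings against all three markers, test the other terminus, and titrate from a total OD600 near 0.3. Each variable can change localization.

Can she exclude mitochondria if only one pairing labels them?

No. She should report both patterns and check the untagged protein.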